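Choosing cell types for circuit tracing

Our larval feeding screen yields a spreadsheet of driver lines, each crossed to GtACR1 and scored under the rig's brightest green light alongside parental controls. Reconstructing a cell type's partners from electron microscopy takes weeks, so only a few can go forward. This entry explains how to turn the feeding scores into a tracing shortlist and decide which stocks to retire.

1. Mark negative lines as unresolved and keep their stocks. Silencing can alter behavior in dim light yet show nothing at maximum, so ranking on this spreadsheet could discard relevant cells.
2. Before ranking, rerun those lines at 1, 5, 20 and 100 percent, with parental controls at every level. This step matters most, because extra larvae at maximum reveal nothing about other levels, and light itself affects larvae.
3. Log irradiance at the food, keep timing fixed, and light only the feeding test. Dial percentages do not transfer between rigs.
4. Compute experimental minus control means with multiplicity-adjusted intervals, and test genotype by dose. One significant level does not prove that levels differ.
5. Inspect crawling, because impaired movement can distort feeding scores.
6. Shortlist lines whose effect replicates in new larvae at any level, including maximum. Dim light is not always better, and how often bright light hides effects is unknown.
7. Retire a line only after negligible effects throughout and confirmed inhibition. Archive all levels so others can check the decision.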